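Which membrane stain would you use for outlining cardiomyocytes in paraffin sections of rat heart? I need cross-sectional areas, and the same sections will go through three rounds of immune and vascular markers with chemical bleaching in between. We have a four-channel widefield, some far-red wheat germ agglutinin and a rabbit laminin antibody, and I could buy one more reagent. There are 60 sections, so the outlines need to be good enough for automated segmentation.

I would use your far-red wheat germ agglutinin (WGA), applied in the last round. It outlines myocytes well in paraffin sections and leaves you free to use rabbit antibodies for other markers. Staining last also means it never has to bleach. If round three is full, add a short fourth round of WGA alone.

Start with 5 µg/mL in PBS for 30 to 60 minutes at room temperature, followed by three 5 minute washes, and go to 10 µg/mL if it is faint. Apply it after the antibodies and without serum or milk, whose glycoproteins compete for the lectin. Include DAPI in every round for registration.

Before committing all 60, take two spare sections through the full retrieval and bleaching sequence, and compare their segmentation with an unbleached neighbor. If the outlines deteriorate, move WGA to round one and check that your dye bleaches completely.

Laminin is the better choice in heavily fibrotic hearts, where WGA also stains scar and blurs the boundaries. Try 1:100 to 1:200 overnight at 4 °C, checking that it works with your panel's retrieval. I would save your purchase until after the pilot. If you need laminin alongside other rabbit primaries, spend it on a directly conjugated version and apply that last, since bleaching leaves earlier antibodies in place.

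Image at 20x with flat-field correction and segment with Cellpose, correcting a few fields from each group to fine-tune the model. Measure a few hundred cells per heart in matched regions where the capillaries look round, and exclude small interstitial profiles and cells with an aspect ratio above about 2. Export minimum Feret diameter alongside area, because it is much less sensitive to oblique cutting.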